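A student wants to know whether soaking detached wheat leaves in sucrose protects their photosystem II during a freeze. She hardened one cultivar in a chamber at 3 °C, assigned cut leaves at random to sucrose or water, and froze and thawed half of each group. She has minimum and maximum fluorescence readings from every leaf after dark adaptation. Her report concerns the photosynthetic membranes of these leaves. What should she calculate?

Start with the fate of absorbed light. In a dark-adapted leaf, reaction centers are open, and excitation is lost through fluorescence, heat or photochemistry, with rate constants kF, kD and kP. Minimum fluorescence, Fo, is therefore proportional to kF/(kF + kD + kP). A saturating pulse closes the centers, making maximum fluorescence, Fm, proportional to kF/(kF + kD). It follows that:

Fv/Fm = 1 − Fo/Fm = kP/(kF + kD + kP).

This is the maximum photochemical yield, which falls when freezing injures photosystem II.

Predicting winter survival would require a further assumption, that leaf membranes reflect whole-plant hardiness. In freshly hardened wheat that link is weak, which is why accessions are ranked on leaves collected in late winter, after weeks of natural frost. Her question, however, ends at the membranes she measured, so she needs no such assumption and chamber plants serve well.

She should calculate Fv/Fm for each leaf and test the interaction of soaking and freezing in a two-way analysis of variance. A smaller fall from the unfrozen controls with sucrose indicates protection.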